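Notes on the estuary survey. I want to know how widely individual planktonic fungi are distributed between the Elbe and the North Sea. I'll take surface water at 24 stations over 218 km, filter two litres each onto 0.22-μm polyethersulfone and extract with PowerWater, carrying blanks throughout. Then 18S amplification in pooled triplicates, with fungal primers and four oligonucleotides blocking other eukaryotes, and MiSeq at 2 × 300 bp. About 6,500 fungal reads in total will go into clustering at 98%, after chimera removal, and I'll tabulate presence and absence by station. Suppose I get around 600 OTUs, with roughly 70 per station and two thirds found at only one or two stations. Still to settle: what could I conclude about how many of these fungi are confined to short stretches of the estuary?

I'll start with what an absence means here. Spreading 6,500 reads over 24 stations gives me about 270 each, and fewer at the weaker stations. With 70 OTUs per station, that is only about four reads per detection, so many presences must rest on a single read.

Could that alone make two thirds of the OTUs look local? A fungus making up 0.1% of fungal reads everywhere would be missed at any given station about three quarters of the time. One at 0.03% everywhere would yield about two reads in the whole survey, and so typically appear at one or two stations. My 600 OTUs average only 11 reads each, and with the usual skew in abundance, most will have just a few. An OTU with two reads cannot appear at more than two stations, however widespread it is. The effect is easily large enough to produce my whole pattern, and neither blanks nor pooled PCRs recover unsampled sequences.

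So I couldn't conclude that about 400 fungi are confined to short stretches, or give a reliable number at all. I could say only that they were detected at one or two stations. I'd keep the read counts and compare each OTU's distribution with random allocation of its reads, preserving station totals. An OTU with dozens of reads concentrated at neighbouring stations would be a credible candidate for local concentration. For the rare majority, I'd need roughly tens of thousands of fungal reads per station, or targeted qPCR, before treating absences as informative.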